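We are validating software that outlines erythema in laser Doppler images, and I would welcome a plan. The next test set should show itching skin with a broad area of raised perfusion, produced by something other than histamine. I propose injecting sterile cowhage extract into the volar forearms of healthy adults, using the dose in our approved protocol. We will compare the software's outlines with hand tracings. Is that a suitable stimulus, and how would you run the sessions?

Most people would simply inject the extract and scan the surrounding skin, and here that is right. Injecting cowhage causes trouble when someone wants itch without widespread flare. Spicules dilate only about 1 cm², but the injected extract flares over around ten times as much skin, in all likelihood by activating mechano-insensitive C-fibres. You have asked for broad areas of raised perfusion, so that response suits your test set.

1. Mark separate volar forearm sites for extract, vehicle and histamine. The vehicle reveals what the injection does by itself. Histamine confirms that the scanner picks up a flare that day, and its images can stay outside the test set.
2. Centre the field on the site and take a baseline image. A field of 4.5 × 4.8 cm scanned from 30 cm is one reasonable setup. Enlarge it if responses reach the border, since a clipped flare makes a poor test of outlining.
3. Inject your approved dose intracutaneously, and allow 10 minutes between sites. Tell volunteers beforehand that the extract can hurt, as it does so more often than spicules.
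4. Ask for itch and pain on separate 0–10 scales every 10 seconds for 6 minutes.
5. Scan again at 1.5 and 3.5 minutes, and add a later image if the software must also handle later responses.
6. Review each trial before including it. An area of about 1 cm² is a starting boundary for widespread flare, although local responses can run slightly over. Keep trials with reported itch and raised perfusion well beyond that size.
7. Have the images traced by someone who cannot see the software's output, then compare areas and overlap.

Switching to cowhage spicules, or to injected β-alanine or BAM8-22, would remove the very feature that you need. Go ahead with the injected extract as proposed.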